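When does a failure to bind mean that something is missing? Under the electron microscope, certain antibody fragments appear only on lone subunits of the HIV envelope protein, as though they had shattered the three-subunit assembly. More probably, neighbours in the closed assembly cover their site.

Similarly, a histidine-tagged protein fused to a positively charged peptide can be soluble and plentiful, yet run through the nickel column meant to catch it, possibly because its tag is hidden. Both methods need an exposed handle.

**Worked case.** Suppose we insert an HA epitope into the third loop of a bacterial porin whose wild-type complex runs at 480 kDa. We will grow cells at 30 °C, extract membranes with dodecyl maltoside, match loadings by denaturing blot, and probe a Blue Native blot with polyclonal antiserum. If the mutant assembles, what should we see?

The antiserum needs handles too, and these may differ between assembly states. The insertion may destroy some, while packing hides others, as proposed for the envelope protein. We might therefore see 480 kDa, or only a smaller band that falsely suggests failed assembly. Matched denaturing signals cannot exclude this.

Even a polyclonal can overlook a mutant's complete complex, whether through masking or scarcity, and so can an anti-tag antibody. Probe duplicate native blots with antiserum and anti-HA, titrating each. Then look for wild-type conductance among at least 100 bilayer insertions across three or more membranes. Infer impaired assembly or stability only if both antibodies find just smaller forms and function agrees.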